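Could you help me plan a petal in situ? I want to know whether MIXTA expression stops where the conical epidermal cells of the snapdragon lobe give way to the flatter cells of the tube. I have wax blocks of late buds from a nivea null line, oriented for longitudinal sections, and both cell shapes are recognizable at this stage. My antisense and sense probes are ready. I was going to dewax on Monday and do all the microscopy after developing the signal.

Your schedule is fine. An earlier imaging session matters when expression is being compared with magenta or yellow markings, because those pigments can remain in snapdragon wax sections and then wash out during dewaxing and processing. A nivea null lacks chalcone synthase and makes neither anthocyanins nor aurones, so you have no such pattern to lose. Your reference is cell shape, which will still be visible on the finished slide.

Cut sections spanning lobe and tube, dry them onto slides, and dewax and hybridize as usual. Put the sense probe on neighbouring sections and develop it for the same time. Then photograph the signal in brightfield, adding differential interference contrast if the cell outlines are faint.

Choose sections that pass squarely through the epidermis, since oblique cuts can disguise cones. Define what counts as conical before scoring, mark the shape transition and the expression limit separately, and count the cells between them in several buds. If they differ, examine younger buds too, as a cell keeps its shape after the transcript has declined.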